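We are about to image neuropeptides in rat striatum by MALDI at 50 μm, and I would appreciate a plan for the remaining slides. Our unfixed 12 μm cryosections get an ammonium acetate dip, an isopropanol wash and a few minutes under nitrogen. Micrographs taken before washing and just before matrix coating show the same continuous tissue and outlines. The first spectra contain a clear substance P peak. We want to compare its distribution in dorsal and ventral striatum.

Carry on with nitrogen drying. The thing to watch for after washing unfixed sections is cracking, which affects fragile specimens such as flatworms and probably comes from surface tension as the solvent evaporates. It shows up as new fissures or missing regions after drying. In that situation I would move the wet sections from isopropanol into supercritical CO₂ drying.

Your micrographs bracket exactly that step, and the tissue is unchanged. These sections withstand ordinary drying, so a pressure chamber would add handling with no damage to prevent.

Keep wash times and gas flow the same for the remaining slides, and choose sections at matching anatomical levels. Apply matrix with the settings that gave your first spectra, calibrate with peptide standards, and randomize the acquisition order. Confirm the substance P assignment by tandem mass spectrometry, and check that its signal stays within the tissue boundary. Draw the dorsal and ventral regions from histology before viewing the ion maps, then calculate their difference for each rat. Keep taking the photographs as routine quality control.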